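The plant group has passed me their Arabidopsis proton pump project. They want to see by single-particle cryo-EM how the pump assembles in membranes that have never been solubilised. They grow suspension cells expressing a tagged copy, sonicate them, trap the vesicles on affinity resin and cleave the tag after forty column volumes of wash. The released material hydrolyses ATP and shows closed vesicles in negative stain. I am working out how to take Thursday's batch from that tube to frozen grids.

Activity and stain tell me that I have pump and vesicles, but say little about what else will share the ice. Cell proteins, membrane scraps and the cleavage enzyme may all be present, and such material probably explains why affinity-purified vesicles can give weak images. Concentrating alone would enrich the larger leftovers too.

So Thursday needs a sizing run, and the fraction I want is the void. I am not trying to sort vesicles, only to let them outrun anything that fits into the beads.

I will equilibrate our Superose 6 Increase 10/300 in cold elution buffer. The sample goes down to 0.5 ml on a 100 kDa membrane, gets 2 minutes at 10,000g, and is injected. The peak around 8.5–9 ml then goes down to about 30 µl and straight onto grids. Poor recovery would send me looking for small vesicles in later tubes.

I do not know how well the benefit carries over to plant membranes. Uncolumned material, matched for vesicle concentration and ice thickness, will be my control. Only equally good micrographs and class averages would justify dropping the run.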